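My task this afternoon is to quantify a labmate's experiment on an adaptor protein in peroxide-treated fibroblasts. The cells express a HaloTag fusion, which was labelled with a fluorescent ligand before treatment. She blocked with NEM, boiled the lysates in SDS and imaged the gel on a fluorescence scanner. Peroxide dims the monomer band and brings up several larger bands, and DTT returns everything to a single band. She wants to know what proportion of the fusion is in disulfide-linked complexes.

A fading monomer that comes back with DTT is a pattern I would be careful with on a Western. There, oxidation may conceal an epitope, leaving plenty of protein at monomer size that the antibody cannot see. If the upper bands gained far less than the monomer lost, I would separate the sample, reduce the excised lane and run it into a second gel before giving any proportion.

Here the signal comes from a dye that was covalently attached before the peroxide went in, and it is read directly in the gel. Nothing has to recognize the oxidized adaptor. A labelled monomer fluoresces whatever has happened to the adaptor's cysteines, so I can take the bands at face value and quantify the scan she already has.

First, I will open the raw image and check that no band is saturated and that all lanes were acquired with the same settings.

Second, I will draw a profile down each lane, starting at the well, and subtract background. Any free ligand at the dye front stays out of the calculation.

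Third, I will integrate the monomer and, separately, everything above it. Each labelled fusion carries one dye, so the signal counts adaptor molecules regardless of the size of their partners.

Fourth, I will calculate upper signal/(upper signal + monomer signal) for treated and untreated samples. The difference is the increase caused by peroxide.

Fifth, I will use the DTT lanes to confirm that the material I counted is reducible, and compare totals as a routine check on loading and gel entry.

Finally, I will calculate each replicate separately and send her the average and spread, described as the proportion of labelled fusion migrating in disulfide-linked complexes. She does not need another gel for this.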